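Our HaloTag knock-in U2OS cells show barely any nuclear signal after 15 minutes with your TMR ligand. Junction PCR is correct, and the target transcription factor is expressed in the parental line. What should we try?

Most likely the signal is simply low, as endogenous transcription factors are often scarce. Run a western for the factor beside parental cells, looking for a 33 kDa shift, and let that guide you.

1. If the fusion is present, try 100 to 500 nM fresh ligand for 30 to 60 minutes, three washes and a 30-minute washout. Image in phenol red-free medium with a high-NA objective against labelled parental cells. A transfected Halo control checks the ligand, and JF646 can improve contrast.
2. If the untagged band dominates, you may have a mixed pool or few tagged alleles. Sort labelled cells and genotype clones.
3. If the fusion is absent, sequence the insertion, since junction PCR misses frameshifts. If it is correct, try another clone or tag the other terminus.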